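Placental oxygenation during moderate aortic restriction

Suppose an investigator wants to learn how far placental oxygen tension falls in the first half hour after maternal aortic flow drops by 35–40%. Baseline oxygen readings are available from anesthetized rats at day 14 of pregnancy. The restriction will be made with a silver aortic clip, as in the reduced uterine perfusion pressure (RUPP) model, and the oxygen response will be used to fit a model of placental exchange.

Figures for "reduced perfusion" come from different measurements: pressure below a clip, aortic flow at placement, or tissue flow days later, probably after compensation. The 40% associated with customary 0.20–0.23 mm clips does not describe immediate aortic flow. A 0.23 mm gap takes away about 85%, so the exchange model would attribute the effects of near occlusion to moderate restriction.

Establish the gap before collecting oxygen responses. Begin at about 0.43 mm, with 0.38 and 0.48 mm spacers available. These sizes rest on limited calibration and need local confirmation. In pilot dams, fit a transit-time flow probe below the clip site, between the renal arteries and the iliac bifurcation. Under steady anesthesia, record for ten minutes, apply the clip, and record for five more. For each animal, calculate:

Reduction (%) = 100 × (1 − flow after / flow before).

Open the gap if the result exceeds 40%, and close it if the result is below 35%. Adjust gradually, since the response is nonlinear. Fit the oxygen model using the reductions actually measured.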